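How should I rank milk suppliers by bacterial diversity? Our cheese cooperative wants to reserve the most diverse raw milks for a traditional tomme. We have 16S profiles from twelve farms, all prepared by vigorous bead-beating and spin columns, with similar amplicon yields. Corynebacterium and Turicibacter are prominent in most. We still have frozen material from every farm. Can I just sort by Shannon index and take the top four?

Check the extraction before sorting. Even vigorous beating can short-change Staphylococcus and Streptococcus and depress Shannon diversity, probably because some walls survive it. Farms carry different mixtures, so identical handling need not preserve their order, and similar yields cannot reassure you.

Give the pellets half an hour with lysozyme and mutanolysin at 37 °C, followed by half an hour with proteinase K at 55 °C. Longer digestion is unnecessary. After ten minutes at 70 °C, continue with beads and columns.

Pick the beating strength using intact cells in known proportions, including staphylococci, streptococci, Gram-negatives and Corynebacterium. With digestion held constant, try 10 seconds at 4 m/s against six 30-second bursts at 6.5 m/s. The closer match wins, even if it is the gentler one.

Not every lab sees the same benefit, so run replicates from a few farms with and without digestion. If profiles move beyond replicate scatter, redo all twelve with one low PCR cycle number. Rank by exp(−Σ p ln p), with p being each taxon's proportion, and treat gaps within that scatter as ties.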